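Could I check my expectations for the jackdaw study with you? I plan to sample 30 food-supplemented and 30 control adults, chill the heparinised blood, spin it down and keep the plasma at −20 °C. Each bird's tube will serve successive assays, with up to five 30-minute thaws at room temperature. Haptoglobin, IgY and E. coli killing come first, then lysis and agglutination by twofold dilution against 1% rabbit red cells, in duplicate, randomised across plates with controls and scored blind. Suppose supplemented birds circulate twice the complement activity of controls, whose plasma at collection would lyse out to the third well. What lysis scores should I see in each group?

The lysis score records the last dilution at which complement, triggered largely by natural antibodies, ruptures the rabbit cells. Each well halves the plasma concentration, so doubling the activity adds one well.

Repeated thawing could hide some activity, but losing a whole well requires roughly half to disappear. Five thaws total at most 2.5 hours at room temperature, and this coarse endpoint in bird plasma is unlikely to suffer that much. Antibodies and haptoglobin are sturdier still. A proportional loss in both groups would also preserve their separation, unless it approached the roughly eightfold loss that would take controls to zero.

Haemoglobin from a damaged blood sample could mimic lysis by colouring the first wells, but it would leave the rabbit cell pellet intact. Scarce antibody could mask extra complement, but agglutination usually extends beyond lysis, making complement the likelier limit. Neither should systematically separate the groups, so without a supplementation effect both would score about 3.

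With the supposed doubling, the expected scores are about 3 in controls and about 4 in supplemented birds, with individuals scattered around those values. The planned thaws should leave that one-well difference intact.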